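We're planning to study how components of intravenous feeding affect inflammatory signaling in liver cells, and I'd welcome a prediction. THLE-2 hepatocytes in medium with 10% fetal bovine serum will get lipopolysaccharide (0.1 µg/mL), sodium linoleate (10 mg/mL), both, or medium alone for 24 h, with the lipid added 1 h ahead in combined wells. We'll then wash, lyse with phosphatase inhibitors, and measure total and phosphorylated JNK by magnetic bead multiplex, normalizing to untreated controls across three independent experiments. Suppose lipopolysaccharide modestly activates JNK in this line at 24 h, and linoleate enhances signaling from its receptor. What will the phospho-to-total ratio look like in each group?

My first thought is that this ratio only reports signaling if there are cells left to lyse, so I want to check the doses. Lipopolysaccharide at 0.1 µg/mL is ordinary and unlikely to kill these cells. Sodium linoleate, however, is about 302 g/mol, making 10 mg/mL roughly 33 mM.

Could the serum buffer that? I estimate roughly 40 µM albumin in 10% serum, enough to bind a few hundred micromolar fatty acid. The dose exceeds that about a hundredfold. Sodium linoleate is a soap, and at this concentration it should dissolve membranes, probably within the hour before lipopolysaccharide arrives. The same mass of a triglyceride feeding emulsion would be far gentler, so I wonder whether the number came from an emulsion protocol.

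The wash would then remove the debris and released JNK, leaving both bead signals near background. Dividing one by the other could give an apparent increase, a decrease or no change, even if linoleate had no effect on the receptor at all.

I therefore expect untreated cells at 1 by definition, lipopolysaccharide alone modestly above 1, and no meaningful ratio in either linoleate group. Those two should look alike, with few intact cells and collapsed total JNK, so the enhancement will not be visible. I would instead titrate roughly 50–200 µM linoleate complexed to fatty-acid-free albumin, with matched albumin controls, and confirm viability and raw total JNK before interpreting ratios.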